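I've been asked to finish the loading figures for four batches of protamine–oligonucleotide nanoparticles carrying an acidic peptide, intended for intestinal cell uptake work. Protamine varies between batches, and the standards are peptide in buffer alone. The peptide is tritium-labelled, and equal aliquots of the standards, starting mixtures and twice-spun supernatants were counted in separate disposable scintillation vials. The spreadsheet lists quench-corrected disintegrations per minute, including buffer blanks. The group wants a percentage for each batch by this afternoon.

Each aliquot was counted in its own vial, so these samples never shared an injector or column. That decides how I treat the protamine-free standards.

They would concern me in a reversed-phase HPLC assay. There, an acidic peptide can stay behind and elute with the next injection, especially when protamine is lacking. Standards can then respond less than supernatants, and loading comes out low. I would deal with that by adding the same amount of protamine to standards and separated supernatants and checking blanks for carry-over.

Here, peptide has no route from one measurement into the next, and differences in counting efficiency are already covered by the quench correction. Extra protamine would serve no purpose, so I'll use the data as they stand.

I'll subtract the buffer blank, confirm that activity is proportional to concentration across the standards, and convert the sample readings to concentrations. For each batch, loading (%) is 100 × (1 − supernatant concentration / starting mixture concentration). Then I'll send the four values to the group.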